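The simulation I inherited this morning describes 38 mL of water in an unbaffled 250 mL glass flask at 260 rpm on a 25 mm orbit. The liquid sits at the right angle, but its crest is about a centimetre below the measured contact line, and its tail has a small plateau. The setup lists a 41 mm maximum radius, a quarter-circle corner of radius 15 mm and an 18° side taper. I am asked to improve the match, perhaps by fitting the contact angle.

Fitting the contact angle is unlikely to buy me a centimetre. Neither is changing surface tension or resolving a water film only about 50 µm thick. The plateau is the better clue, and I will check whether it lies near 15 mm, where that quarter circle meets the taper with an 18° kink.

It is tempting to dismiss a wall error below one millimetre. That is static thinking, though, and this water keeps flowing across the join. Such a kink can produce both the missing height and the shoulder.

So I will redraw first. The arc must span 90° + α = 108°. It then ends at height r(1 + sin α) = 19.6 mm and radius R − r(1 − cos α) = 40.3 mm, where the cone continues smoothly.

I will hold everything else fixed, since little is known about the effect's size at different settings. Then I will extract the 0.5 liquid-fraction outline, clear of any film, and recheck front, crest and tail. If I am right, the plateau should disappear and the crest should come within about 3 mm.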